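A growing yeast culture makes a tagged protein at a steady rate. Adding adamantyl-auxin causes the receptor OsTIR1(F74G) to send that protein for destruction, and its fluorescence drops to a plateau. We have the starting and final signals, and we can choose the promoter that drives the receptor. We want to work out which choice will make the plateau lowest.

With synthesis rate s and removal rate constant k, the plateau is s/k. Removal requires a receptor touching both target and ubiquitin ligase. Once ligase is fully occupied, extra receptor cannot raise k, and may lower it by binding targets separately. This mechanism is unproven, but very strong TDH3 expression can leave more target, besides increasing untreated loss. Therefore use moderate ADH1, which already suffices to remove about 90% of many fairly abundant proteins in 30 minutes and over 95% in 60. Evidence covers few targets, so compare promoters on yours.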